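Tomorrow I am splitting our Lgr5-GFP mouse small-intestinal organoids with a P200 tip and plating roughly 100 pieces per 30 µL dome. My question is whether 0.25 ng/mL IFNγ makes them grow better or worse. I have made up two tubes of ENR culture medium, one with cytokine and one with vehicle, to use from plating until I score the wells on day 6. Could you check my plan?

Prepare a third tube containing plain ENR, and use it first. Just after pipetting, even your low dose stops some fragments establishing, which would mimic growth inhibition despite the vehicle control. Ninety minutes of recovery avoids this.

1. Give every dome 500 µL of plain ENR for 24 hours, a comfortable margin.
2. Count on day 1, then start IFNγ or vehicle.
3. Refresh on day 3.
4. Restore plain ENR on day 5, because a fifth day of exposure can reduce Lgr5-positive stem cells.
5. Score number for survival and area for growth on day 6.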